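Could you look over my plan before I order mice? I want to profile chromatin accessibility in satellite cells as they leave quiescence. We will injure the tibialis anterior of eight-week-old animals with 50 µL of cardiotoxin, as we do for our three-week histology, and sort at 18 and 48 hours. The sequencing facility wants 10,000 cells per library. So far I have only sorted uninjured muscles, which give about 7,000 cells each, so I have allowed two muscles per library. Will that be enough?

The cells in an early sort are those that survived the injection, and they have had little time to multiply. Cardiotoxin injury destroys satellite cells as well as fibres. A 50 µL injection kills far more than a small one and delays division in the rest, so your libraries would come from a scarce, lagging population. Your histology would not reveal this, because proliferation catches up by about day four.

The change that matters most is to inject less. Here is how I would proceed.

1. Use 10 µL per muscle in every injured group, keeping your usual concentration. Provide anaesthesia and analgesia.
2. Deliver it with a microsyringe and 30-gauge needle along the muscle's long axis, withdrawing over about ten seconds and pausing before you exit. This technique is customary rather than optimised.
3. Run a pilot at 18 and 48 hours with uninjured controls. Record absolute counts, and divide cells per injured muscle by cells per uninjured muscle to get the fraction remaining.
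4. Stain sections for Pax7 to distinguish real loss from poor extraction. With 10 µL of barium chloride, roughly a third to a half remain at 18 hours. Treat that as a loose guide for cardiotoxin, and review delivery if you see far fewer.
5. Inspect several levels for undamaged patches, whose resting cells would dilute your activation signal. Correct needle placement before adding volume.
6. Divide cells required by a conservative pilot yield. Provisionally allowing 1,800 per muscle, 10,000 ÷ 1,800 rounds up to six muscles per library.
7. Stain for Ki67 to follow cycling, remembering that it does not show completed division. Report counts with your percentages and profiles, since these describe survivors only.

The evidence for these figures is limited, and 10 µL is not a proven optimum, so let your pilot set the final order.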